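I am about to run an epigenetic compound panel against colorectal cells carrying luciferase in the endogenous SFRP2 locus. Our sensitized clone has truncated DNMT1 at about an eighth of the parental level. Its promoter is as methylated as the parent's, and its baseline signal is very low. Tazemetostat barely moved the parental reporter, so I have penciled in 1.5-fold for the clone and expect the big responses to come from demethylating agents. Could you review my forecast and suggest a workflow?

Raise your tazemetostat forecast to roughly tenfold or more, with no change in methylation. Expect EED and class I HDAC inhibitors to score on their own too. Your estimate treats a methylated promoter as fully silenced, but DNMT1 also helps bring in HDAC1/2, EZH2 and LSD1. Your clone may have lost much of that support while keeping its methylation.

1. Characterize the allele. Confirm protein abundance and map which interaction regions are missing. Neither a quiet reporter nor dense methylation excludes a primed gene.

2. Record separate forecasts for light and methylation. Histone-directed inhibitors should induce clearly and leave methylation alone. DNMT1 inhibitors should demethylate and induce more strongly, potentially a hundredfold or more, against severalfold in the parent.

3. Calibrate before running the panel. Give both lines single-agent dose series of a DNMT1 inhibitor, tazemetostat and mocetinostat for 72 hours. Start around 1 µM for tazemetostat and 300 nM for mocetinostat. Calculate fold induction as treated signal divided by vehicle signal within each line.

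4. Bisulfite-sequence SFRP2 after treatment with each hit. Reserve the label "hypomethylating" for compounds that lower methylation. Induction without that change points toward chromatin-mediated derepression.

5. Verify this by qPCR of several methylated genes and by promoter ChIP. Look for H3K27me3 loss with EZH2 inhibition and H3K27ac gain with HDAC inhibition, both more pronounced in the clone.

6. If you mainly want demethylating agents, consider a UHRF1-hypomorphic counterscreen, which should be much less responsive to histone-directed compounds.

These expectations come from a single truncated allele in one cell background, and the size varies with locus and reporter, so let your calibration settle the numbers. The scaffolding explanation is a hypothesis that you could probe by restoring full-length DNMT1 and seeing whether sensitivity recedes. Do not carry the forecast over to cells with intact DNMT1, which generally need demethylation first.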